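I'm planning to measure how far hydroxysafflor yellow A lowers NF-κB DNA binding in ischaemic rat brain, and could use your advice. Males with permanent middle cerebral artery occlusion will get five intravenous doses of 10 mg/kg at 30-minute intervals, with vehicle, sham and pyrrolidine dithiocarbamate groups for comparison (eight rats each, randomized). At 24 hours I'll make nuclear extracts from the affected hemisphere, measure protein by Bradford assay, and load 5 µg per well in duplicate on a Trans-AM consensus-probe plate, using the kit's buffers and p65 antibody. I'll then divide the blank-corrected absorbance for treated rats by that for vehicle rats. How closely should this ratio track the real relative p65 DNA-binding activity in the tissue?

I'd first ask what remains in the absorbance after the blank is subtracted. Extract protein sticking to the well or to DNA regardless of sequence would add a signal that the blank misses, and an additive background doesn't cancel in a ratio. If it were 10% of the vehicle reading, a true ratio of 0.50 would read as 0.55, and it would have to reach about half the reading to give 0.75. But stuck protein only counts if the antibodies recognise it, and the kit's blocking, binding buffer and washes are designed to suppress this. With 5 µg of extract and ischaemia-activated p65, I'd expect a small contribution. A few wells with wild-type and mutated competitor oligonucleotide would measure it.

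Next I wonder whether 5 µg means the same thing in both groups. Vehicle hemispheres may contain more dead tissue and leaked plasma protein, which could dilute their nuclear protein and understate the drug's effect. However, most soluble plasma protein leaves with the cytoplasmic fraction, and both groups have the same occlusion. Their nuclear purity would need to differ by tens of percent to change the interpretation, which seems unlikely with matched preparation.

The drug is also yellow and present in only one group, so could it affect the readings? This water-soluble compound has most of a day to clear, and any remainder must then survive nuclear isolation and the plate washes. I can dismiss that.

I'd expect your ratio to track relative p65 DNA-binding activity reasonably closely, as a rough estimate within 0.1 for a true ratio near 0.5, with any bias probably understating the inhibition slightly. Keep the readings within the linear range, which a short dilution series of vehicle extract will confirm. The result will describe binding activity per microgram of nuclear protein averaged across the hemisphere at 24 hours, and the plan suits that purpose.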